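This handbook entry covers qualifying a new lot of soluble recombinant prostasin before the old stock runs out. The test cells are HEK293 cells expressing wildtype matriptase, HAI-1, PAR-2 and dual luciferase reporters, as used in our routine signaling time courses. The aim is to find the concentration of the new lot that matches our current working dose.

1. Check the matriptase construct. Zymogen-locked mutants can appear falsely inactive with soluble prostasin and need active, membrane-anchored prostasin coexpressed. These cells carry wildtype, so add the protein as usual.
2. Apply matched dilution series of both lots for equal times on one plate, so that handling is comparable.
3. Include vehicle and no-matriptase wells to measure baseline and matriptase-independent signaling.
4. Calculate firefly/Renilla to correct for transfection, then divide by the vehicle value.
5. Match the lots on the rising part of their curves, because saturation hides potency differences.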